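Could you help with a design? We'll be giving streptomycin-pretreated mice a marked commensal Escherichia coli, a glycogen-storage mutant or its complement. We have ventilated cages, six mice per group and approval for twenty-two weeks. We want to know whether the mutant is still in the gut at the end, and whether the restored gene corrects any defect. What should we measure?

You'll be tempted by pellets, but consider that they report a consequence of colonization. When a consequence can fail while its source carries on, negatives mislead. Yeast geneticists meet this when they measure DNA cutting by cell death: cells cut near a dispensable chromosome end acquire a new end and live, so an efficient nuclease seems idle.

Your unreliable consequence is shedding, though here the reason is unknown. Trusting it could make the mutant look eliminated and the correction look incomplete.

Strains can occupy gut contents after seven to twelve weeks of negative feces, and a complement missing from pellets may equal the wild type inside. Keep all your mice until week twenty-two. Take a last pellet, then collect proximal small intestinal, ileal, cecal and colonic contents without carryover. Weigh, homogenize and plate each selectively. Base both answers on CFU per gram within each segment, stating each sample's detection limit.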